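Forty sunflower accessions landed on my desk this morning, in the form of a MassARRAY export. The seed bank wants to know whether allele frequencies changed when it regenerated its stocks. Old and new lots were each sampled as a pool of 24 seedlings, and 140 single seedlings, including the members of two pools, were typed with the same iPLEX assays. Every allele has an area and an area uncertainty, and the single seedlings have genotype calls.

An allele that a plant doesn't carry often still gets a little peak area, probably from baseline noise. If I simply divide raw areas, a fixed accession could appear variable, and a weaker reaction could pass for genetic change.

I'll therefore define x as the A area minus its uncertainty, and y likewise for B, in both seedlings and pools. That should gather the homozygotes more closely and leave heterozygotes about where they were. Where x + y falls short of roughly 3, I'll record nothing. Elsewhere I'll raise negatives to zero and use p = atan2(y, x)/(π/2), working in radians.

Even then, a homozygote cluster may centre well short of its endpoint, so adjusting for heterozygote imbalance won't suffice. Each SNP gets three anchors from the called seedlings: mean AA is frequency 0, mean AB is 0.5 and mean BB is 1. I'll interpolate pools linearly between neighbouring anchors and clamp anything outside.

The case for subtraction rests on cluster appearance, so I'll plot both versions and test the two pools against their members, looking especially for lost rare alleles.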